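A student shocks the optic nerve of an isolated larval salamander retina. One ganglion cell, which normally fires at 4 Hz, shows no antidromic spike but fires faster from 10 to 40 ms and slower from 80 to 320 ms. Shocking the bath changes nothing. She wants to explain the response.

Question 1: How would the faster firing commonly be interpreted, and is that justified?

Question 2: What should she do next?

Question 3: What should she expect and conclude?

Answer 1: It is commonly credited to gap junctions. However, neither the absent spike nor the ineffective bath shock excludes excitability changes from nerve stimulation.

Answer 2: She should block gap junctions with 100 µM meclofenamic acid and retest each phase against baseline in that same cell.

Answer 3: Slowing should vanish, confirming drug action and supporting circuit feedback. Faster firing will probably persist, making coupling alone unlikely and altered intrinsic excitability plausible. That remains unproven, because blockade may be incomplete and other inputs are untested.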